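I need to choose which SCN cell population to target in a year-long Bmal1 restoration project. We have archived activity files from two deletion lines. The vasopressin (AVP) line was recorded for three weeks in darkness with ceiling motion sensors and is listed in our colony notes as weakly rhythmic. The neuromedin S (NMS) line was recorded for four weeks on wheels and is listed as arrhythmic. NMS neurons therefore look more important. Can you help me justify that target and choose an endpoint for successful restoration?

Those files cannot yet rank the targets, because the lines differ in assay and recording length as well as cell type. Either deletion can leave a weak home-cage rhythm and still lead to loss of rhythmic running. Given wheels, most of your AVP mutants might also be labeled arrhythmic after 10–20 days in darkness. You could spend a year pursuing a difference produced by the protocols.

1. Make a matched comparison before committing. House both lines and their controls in darkness for about four weeks, with wheels and motion sensors recording together. Add parallel wheel-free groups if space allows.
2. Score each animal's opening and closing weeks with separate chi-square periodograms. Compare the percentage rhythmic between lines for the same week and device, and trace the timing of any loss on actograms.
3. Make sure a week suffices to detect rhythms in controls, and that mutants make enough revolutions late in the run to be scored.
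4. Work out what needs restoring. Failure of running rhythms alone suggests an output problem. Failure on both devices, limited to wheel-housed mice, implicates access to the wheel. Failure in either housing implicates prolonged darkness.
5. Favor NMS on behavioral grounds only if a difference survives this matching. Otherwise, choose on anatomical or practical grounds.
6. Define restoration as improved final-week rhythmicity relative to control-treated mutants in identical housing. An early or whole-record endpoint could count untreated animals as rescued.

If you also want to claim repair of the SCN clock, measure it directly. Track shell and core separately across slice cycles, and resolve disagreements using cell-specific photometry in vivo. After subtracting a 24-hour moving average and smoothing, take the midpoints between rising and falling zero crossings as peaks, and their spacing as periods.

Experience with this assay difference is mixed across laboratories, and its cause is unsettled. The first step checks whether it applies to your animals.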